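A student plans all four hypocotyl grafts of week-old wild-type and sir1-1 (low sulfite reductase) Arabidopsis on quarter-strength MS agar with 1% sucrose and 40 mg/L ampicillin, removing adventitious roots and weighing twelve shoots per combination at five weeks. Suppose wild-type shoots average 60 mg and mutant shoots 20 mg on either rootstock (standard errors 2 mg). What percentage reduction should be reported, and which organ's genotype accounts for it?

Reciprocal grafts separate the contributions of shoot and root by changing one while holding the other constant. If the root's genotype controlled shoot growth, a wild-type rootstock would enlarge a mutant shoot and a mutant rootstock would stunt a wild-type shoot. Neither happens here. Changing the rootstock leaves the mean weight unchanged, whereas changing the shoot's genotype lowers it from 60 mg to 20 mg.

The reduction is (60 − 20)/60, or about 67%. The standard error of a difference between two of these means is about 2.8 mg, so the 40 mg gap is roughly fourteen standard errors. A rootstock effect of a few milligrams could go undetected, but one approaching the shoot effect could not.

Could cutting, grafting and plate culture have distorted the comparison? They can affect growth and sulfur metabolism, but all four combinations share the wound, medium, sucrose and ampicillin, and the same-genotype grafts show how each genotype performs under that treatment. If the procedure masked the defect, mutant grafted onto mutant would resemble wild type grafted onto wild type. Instead they differ threefold, in the direction expected for a plant short of sulfite reductase. Healing takes roughly a week, leaving most of the growth period with a working union, and removing adventitious roots prevents shoots from bypassing their rootstocks. The procedure therefore gives no good reason to doubt the pattern, which also makes physiological sense because leaf chloroplasts carry out most of the plant's sulfate reduction.

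The student should report a reduction in shoot weight of about 67% relative to grafted wild-type shoots, on either rootstock, and attribute it to the genotype of the shoot.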